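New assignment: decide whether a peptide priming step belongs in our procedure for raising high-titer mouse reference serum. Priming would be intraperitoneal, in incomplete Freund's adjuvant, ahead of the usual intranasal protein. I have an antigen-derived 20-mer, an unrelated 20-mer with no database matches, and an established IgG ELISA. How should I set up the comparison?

Two matched peptides make a tempting pair. But then my yardstick would be a second intervention, and a difference between interventions adds the good done by one to the harm done by the other. Should the unrelated 20-mer do harm, I'd write a pointless injection into our procedure for good.

And it could. An unrelated peptide can take later titers down about threefold, though nobody knows how commonly. Neither the database search nor a blank pilot after priming would clear it.

So I need adjuvant-only mice alongside both peptide groups, plus buffer mice to see what the adjuvant contributes. All get the same protein schedule. I'll size groups from 16s²/d², with s the standard deviation of log10 titers and d the log gain worth having, and add some for multiple comparisons. The peptide goes into the procedure only if Tukey intervals put it above both adjuvant alone and the unrelated 20-mer.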